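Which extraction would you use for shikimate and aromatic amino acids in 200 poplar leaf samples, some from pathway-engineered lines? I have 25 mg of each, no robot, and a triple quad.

I'd use methanol:chloroform with an alkaline phase split, which also removes chlorophyll and lipids. Engineered lines can accumulate arogenate, which becomes Phe even in unbuffered extracts and can inflate it severalfold. Labelled Phe won't correct this.

1. Bead mill the tissue in 2 mL tubes, keeping it frozen.
2. Extract for an hour on ice in 400 µL of 2:1 methanol:chloroform containing labelled Phe, Tyr and Trp, plus labelled shikimate if available.
3. Spin for 5 minutes at 20,000 g and 4 °C.
4. Per 175 µL of supernatant, add 75 µL of chloroform and 135 µL of cold 1% 2-amino-2-methyl-1-propanol, pH 10. Vortex for 5 minutes and spin again.
5. Freeze-dry up to 250 µL of upper phase, redissolve in 100 µL of 80% methanol with 1 mM NaOH, and store at −80 °C.
6. Run on zwitterionic HILIC, with shikimate in negative mode and amino acids in positive. Identify Phe by retention time, since arogenate converts in the instrument and gives a later Phe-like peak.

Work in randomised batches of 24, each with a blank and a pooled tissue QC. Pilot spare wild-type and high-producing tissue first to check spike recovery and range, because engineered lines may need further dilution and poplar phenolics can suppress ionisation. Without labelled shikimate, check its response by standard addition.

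Your lines may have little arogenate, so also pilot a simpler extraction: two 500 µL portions of cold 70% methanol, each shaken for 15 minutes at 4 °C and spun, then pooled and diluted tenfold in 80% acetonitrile. If Phe agrees, use that, avoiding acid and heat.

If the 25 mg is dry weight, use 10 mg and keep the rest for repeats.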